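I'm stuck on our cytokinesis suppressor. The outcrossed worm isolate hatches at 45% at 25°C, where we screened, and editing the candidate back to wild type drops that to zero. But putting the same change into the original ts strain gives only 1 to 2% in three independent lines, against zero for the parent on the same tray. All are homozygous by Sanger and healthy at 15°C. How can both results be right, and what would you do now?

Your candidate is probably a partial suppressor that needs a second mutation in the isolate to get many embryos over the survival threshold at 25°C. That partner could have survived outcrossing through linkage, or because you kept picking the best hatchers. Three lines above a parent at zero suggest the 1 to 2% is real.

I'd first compare rebuilt lines, parent and isolate in 0.5°C steps down from 25°C until the parent just starts hatching, measuring temperature at the plates. Weak rescue shows best there, and half a degree can reveal it, though your window may differ. Clearly beating the parent confirms that the candidate suppresses alone.

To find the partner, cross the isolate to a rebuilt line, so the ts allele and candidate stay homozygous while the background segregates. Raise them at 15°C, single about 100 F2 L4s to 25°C, and score hatching alongside both parents. About a quarter hatching well suggests one recessive partner, three quarters a dominant one, and a continuous spread suggests dosage effects or several loci. Return the mothers to 15°C after a day's laying to recover lines, then sequence high and low pools. Confirm the best variant by editing it into a rebuilt line and the ts parent.

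While that runs, check your repair templates. Silent changes shared by all three lines could impair splicing or expression, so if you included any, rebuild without them. Also look through any existing reads from the isolate for a second change or duplication at the candidate or the ts gene.

If mapping gives no clear peak, backcross the best hatchers to a rebuilt line for several rounds and sequence what they retain.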